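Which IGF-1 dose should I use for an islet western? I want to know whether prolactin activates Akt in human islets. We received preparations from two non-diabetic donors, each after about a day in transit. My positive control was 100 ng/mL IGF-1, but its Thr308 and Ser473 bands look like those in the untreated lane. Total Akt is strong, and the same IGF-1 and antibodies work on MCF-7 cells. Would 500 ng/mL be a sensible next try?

A higher dose probably won't help. Your reagents work, and human islets often arrive unresponsive to insulin and IGF-1 even when the donor had no diabetes. Part of the reason is sustained mTOR/S6K1 feedback on IRS proteins, downstream of the receptor you are trying to saturate. The change that matters most is to lower mTOR activity while IGF-1 is present, which the insulin sensitizer MSDC-0160 can do.

1. Let the islets recover overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose.
2. Pick 150 into 1 mL of the same medium for each condition. You needn't starve them. Leave out lithium, which can block the rescue.
3. Prepare vehicle, IGF-1 at your current dose, MSDC-0160, and the two together. That last condition is your new positive control.
4. On the first run, cover 10, 20 and 50 µM MSDC-0160, and add a combination sample pretreated with the PI3K inhibitor LY294002.
5. Incubate for 90 minutes at 37°C, wash cold, and sonicate in lysis buffer with phosphatase and protease inhibitors.
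6. Blot both Akt sites, total Akt, phospho-S6 (Ser235/236) and total S6.
7. Within each donor, calculate fold change as (phospho-Akt/total Akt in the sample) divided by (phospho-Akt/total Akt in vehicle).

Adopt the lowest dose at which the combination clearly beats both vehicle and IGF-1 at both sites. LY294002 should remove that increase. The S6 ratio should go down, and if it doesn't, reconsider the sensitizer dose.

Then run prolactin with and without IGF-1, because anything that acts by sensitizing may seem inert alone.

The evidence for this fix is slim and experience varies between labs, so measure its size in your own donors. Include a short IGF-1 pulse on starved islets too. If that works repeatedly, you can do without the sensitizer.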